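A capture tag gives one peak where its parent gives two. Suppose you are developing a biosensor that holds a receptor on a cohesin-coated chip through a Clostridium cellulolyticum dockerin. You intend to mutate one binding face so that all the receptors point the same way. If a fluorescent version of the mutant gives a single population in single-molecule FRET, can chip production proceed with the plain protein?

Either the mutation removed an orientation, or the label is suppressing one that survives. The second happens in a Ruminococcus champanellensis dockerin mutant, whose missing FRET population is the larger one in dye-free pulling. Neither a terminal labeling site nor two peaks from the parent rules this out. How far the effect extends to other species remains open, so test your own tag.

Run fluorescent and plain mutant through a single assay that does not rely on the dye, as near as possible to your chip-loading buffer and time. A reasonable first choice is force spectroscopy at 400 nm/s, with site-specific anchors and a ddFLN4 marker on each partner. Accept only curves in which both markers unfold. Check first that the parent gives a recognizable rupture signature for each orientation.

If the unwanted signature appears with plain mutant but dwindles with the fluorescent version, the label is suppressing it. If it appears equally in both, the mutation is incomplete and the assays disagree for another reason. Redesign the tag in either case, and start production when the plain mutant lacks that signature.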